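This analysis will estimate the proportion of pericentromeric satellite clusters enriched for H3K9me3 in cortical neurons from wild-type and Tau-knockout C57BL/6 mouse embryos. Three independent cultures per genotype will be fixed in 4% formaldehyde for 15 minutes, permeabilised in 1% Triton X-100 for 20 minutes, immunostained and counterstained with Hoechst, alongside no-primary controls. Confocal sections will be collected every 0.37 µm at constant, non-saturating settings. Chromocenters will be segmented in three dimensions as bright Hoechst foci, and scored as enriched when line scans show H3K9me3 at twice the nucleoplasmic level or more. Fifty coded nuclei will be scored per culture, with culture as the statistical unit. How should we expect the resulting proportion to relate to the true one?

Your denominator depends on Hoechst, so clusters that lost H3K9me3 could inflate the proportion if they also became invisible. However, Hoechst highlights mouse major satellite because it is abundant and AT-rich, and chromocenters generally persist without H3K9me3. Substantial bias would require wholesale dispersal, which should show up as fewer foci per nucleus.

Chromocenters are also denser than the nucleoplasm you compare them with, and identical settings do not cancel that. Restricted antibody access could lower the ratio, but brief fixation and thorough permeabilisation normally give bright chromocenter staining, so few strongly marked foci should fall below twofold. Conversely, compaction itself raises the signal, so your score describes local concentration rather than methylation per nucleosome.

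Finally, the nucleoplasmic reference could differ between genotypes. If Tau loss disperses the mark, ratios will fall, but that is a real loss of enrichment as you define it. Reporting both intensities separately will show which changed.

I would expect your proportion to be close to the true proportion of locally enriched clusters, and high in wild-type neurons, with misclassification mainly among small or borderline foci. Proceed as planned, recording chromocenter counts and the underlying ratios alongside it.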